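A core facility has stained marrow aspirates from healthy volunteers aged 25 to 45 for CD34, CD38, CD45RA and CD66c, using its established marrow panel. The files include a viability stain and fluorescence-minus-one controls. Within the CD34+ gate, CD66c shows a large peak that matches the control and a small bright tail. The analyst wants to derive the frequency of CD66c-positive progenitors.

Each measured intensity is background plus the signal from bound antibody. Cells lacking the antigen therefore match the control, while expressing cells lie above it. In second-trimester fetal liver, CD66c, like CD33, covers much of the CD34+ population, so treating it as a rare granulocytic tail fails. These samples are adult marrow, and their main peak sits at background, so the usual reading holds. Set the threshold on the control, then divide the live CD34+ singlets above it by all live CD34+ singlets. Acquire about 400 positive events for roughly 5% relative counting error.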